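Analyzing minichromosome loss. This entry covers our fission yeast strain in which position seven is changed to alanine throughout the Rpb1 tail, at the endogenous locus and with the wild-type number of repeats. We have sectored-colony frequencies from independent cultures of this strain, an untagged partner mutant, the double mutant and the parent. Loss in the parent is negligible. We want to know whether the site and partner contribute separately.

1. Use the four existing strains. A shortened array would be an extra mutation capable of turning epistasis into synergy, but this allele has native repeat number.
2. From single-mutant frequencies a and b, calculate a + b − ab and max(a, b). These are the expectations for independence and epistasis, respectively.
3. Compare the double mutant with both, reporting uncertainty across cultures because low frequencies blur the distinction.
4. Interpret as usual. Epistasis supports one pathway, while synergy favors separate contributions, although partial-function alleles within one pathway can also synergize.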